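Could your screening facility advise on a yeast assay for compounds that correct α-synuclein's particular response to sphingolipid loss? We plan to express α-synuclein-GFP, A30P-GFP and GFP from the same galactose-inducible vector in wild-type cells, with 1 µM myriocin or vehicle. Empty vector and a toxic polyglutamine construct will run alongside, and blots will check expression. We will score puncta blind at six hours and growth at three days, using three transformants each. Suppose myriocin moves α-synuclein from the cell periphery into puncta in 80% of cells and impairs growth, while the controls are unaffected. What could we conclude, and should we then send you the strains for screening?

With blind scoring, three transformants and comparable blots, a shift in 80% of cells would be hard to blame on scoring bias, an odd clone or increased expression. Unaffected empty-vector and GFP strains would show that this myriocin dose does not simply stop growth, and unchanged polyglutamine toxicity would argue against it worsening every protein stress.

The harder part is calling the response particular to α-synuclein. A30P is a standard yeast control because it binds membranes poorly, stays largely cytosolic and causes little toxicity. That makes it useful for asking whether a phenotype needs membrane binding. Here, though, you are changing the membrane itself. GFP and polyglutamine do not sit on the plasma membrane either, so your only construct at the affected surface is also your only responder.

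Sphingolipid depletion alters lipid packing and membrane traffic. Other proteins that bind through an amphipathic helix might likewise leave the periphery or collect on internal vesicles, and their overexpression might then impair growth. Puncta would not distinguish these possibilities, since α-synuclein foci in yeast can be clusters of vesicles. Your whole predicted result could therefore arise from a general membrane disturbance, and a screen would then favor compounds that repair that disturbance.

You could conclude that myriocin redistributes α-synuclein and increases its toxicity, probably through a process requiring membrane binding. Specificity would remain open, and it is much cheaper to test before screening.

Please hold the strains until you have run one more comparison, using an unrelated amphipathic-helix GFP fusion that occupies the plasma membrane, expressed from the same vector at a similar level and scored in both assays. If it stays peripheral and growth is unaffected, send them, with that strain as the counterscreen. If it shares only one phenotype, we would screen on the other. If it shares both, we would not screen this assay for an α-synuclein-specific response.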